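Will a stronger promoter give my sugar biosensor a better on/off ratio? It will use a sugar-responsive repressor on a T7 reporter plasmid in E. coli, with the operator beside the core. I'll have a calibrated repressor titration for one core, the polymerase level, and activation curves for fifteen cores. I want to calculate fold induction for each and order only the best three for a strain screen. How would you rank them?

Best answer: Not necessarily. Competitive binding flatters strong cores, because fully repressed T7 promoters keep an operator-dependent leak that grows with drive, x (polymerase level divided by the core's activation constant). The off state can keep climbing after the on state saturates.

Add δx outside your binding fraction, fitting δ alongside the repression parameters for this repressor and operator arrangement. Use a no-polymerase control for background β. The best achievable ratio is then unrepressed output divided by (β + δx).

Check the predicted floor on a very different core. If it matches, rank with the corrected model. Otherwise, measure each off state before choosing.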